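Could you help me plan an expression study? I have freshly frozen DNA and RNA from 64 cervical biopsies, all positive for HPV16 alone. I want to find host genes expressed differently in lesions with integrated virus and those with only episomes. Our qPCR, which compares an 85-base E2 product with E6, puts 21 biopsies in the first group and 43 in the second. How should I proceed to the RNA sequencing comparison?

Recheck your groups first. Breaks outside those 85 bases leave E2/E6 normal, so your 43 may include integrants that blur expression differences.

Cover E1, E2, E4/E5, L2 and L1 with five 1–2 kb amplicons, minimizing gaps. Quantify each, and a similarly sized E6/E7 reference, against separate standard curves. Take each biopsy's lowest amplicon-to-reference ratio. Provisionally, above 0.9 means presumed episomal, 0.1–0.9 mixed, and below 0.1 integrated. Check the upper cutoff on intact controls, and flag negatives with high viral loads. Then compare mixed and integrated biopsies against the remainder.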